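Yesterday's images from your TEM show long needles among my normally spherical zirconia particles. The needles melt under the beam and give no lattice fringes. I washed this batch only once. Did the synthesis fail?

Probably not. Needles that melt under the beam and show no fringes are almost certainly organic residue that crystallized as the grid dried, since zirconia is stable under normal imaging conditions. After one wash, the likeliest culprit is leftover surfactant, such as TOPO if you used it, followed by unreacted precursor complexes.

Assuming your particles have a hydrophobic coating, I would do the following:

- Disperse them in a little toluene, add three to five volumes of acetone, and centrifuge at about 5,000 g for five minutes. Do this three times, without letting the pellet dry hard.
- Redisperse in toluene, spin again without acetone, and keep the supernatant, leaving insoluble residue behind.
- Prepare a fresh grid from a dilute dispersion and dry it under vacuum.

If the needles disappear and the spheres have their usual size and fringes, the batch is fine. If they persist, try a wash with ethanol and check them by EDS. Phosphorus with little zirconium points to TOPO or its byproducts, while substantial zirconium suggests unreacted precursor, which would call for a longer reaction next time. A solvent-only grid will reveal any contamination from sample preparation.

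Should the particles stop redispersing during washing, a drop of oleic acid and brief sonication usually brings them back. Keep the supernatants until you know you have recovered your product.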